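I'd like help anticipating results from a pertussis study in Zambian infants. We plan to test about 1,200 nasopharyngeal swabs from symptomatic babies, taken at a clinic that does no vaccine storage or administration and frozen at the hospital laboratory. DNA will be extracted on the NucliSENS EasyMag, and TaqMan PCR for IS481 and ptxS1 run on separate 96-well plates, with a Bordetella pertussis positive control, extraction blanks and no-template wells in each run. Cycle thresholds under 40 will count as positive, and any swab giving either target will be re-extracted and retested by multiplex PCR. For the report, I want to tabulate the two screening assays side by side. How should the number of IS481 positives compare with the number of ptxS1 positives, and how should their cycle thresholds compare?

The comparison is governed by copy number. Bordetella pertussis carries roughly 50 to 250 copies of IS481 per genome, but only one of ptxS1. Since each doubling of template saves about one cycle, IS481 should cross threshold roughly six to eight cycles earlier, assuming similar assay efficiencies. A swab with an IS481 value of 25 should give ptxS1 at around 31 to 33, whereas one at 36 will usually contain too few genomes for ptxS1 detection.

That sensitivity raises the question of whether stray DNA could supply the extra positives. To distort your table, it would have to reach many samples while sparing the extraction blanks and no-template wells. The clinic handles no vaccine, removing a major source of contamination at collection, and re-extraction and retesting should expose sporadic laboratory carryover. With clean blanks, contamination is an unlikely explanation for the pattern.

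For labelling the table, IS481 alone does not establish the species, because B. holmesii also carries it. An occasional ptxS1-only swab could be B. parapertussis.

You should expect more IS481 positives than ptxS1 positives, with the margin depending on how many babies have low bacterial loads. Nearly all ptxS1 positives should also be IS481 positive, and in those swabs the IS481 cycle threshold should be roughly six to eight cycles lower. The IS481-only swabs should cluster at late values, from about the low to mid 30s up to your cutoff.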